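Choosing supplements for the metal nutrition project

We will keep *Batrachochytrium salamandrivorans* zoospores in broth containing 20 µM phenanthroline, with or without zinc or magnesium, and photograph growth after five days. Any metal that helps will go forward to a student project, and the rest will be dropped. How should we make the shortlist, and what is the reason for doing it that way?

1. Drop nothing on day 5. Neither metal detectably rescues during exposure, yet both partly restore later growth. Why is unsettled: they may preserve arrested spores or merely speed regrowth.
2. Run 4 and 100 µM phenanthroline alongside 20 µM, because the benefit depends on dose and organism.
3. Change all wells identically to plain medium on day 5, so that recovery is comparable, and photograph four days later.
4. Shortlist metals whose wells then outgrow chelator-only wells. The effect is known from one strain, so let your own comparison decide.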